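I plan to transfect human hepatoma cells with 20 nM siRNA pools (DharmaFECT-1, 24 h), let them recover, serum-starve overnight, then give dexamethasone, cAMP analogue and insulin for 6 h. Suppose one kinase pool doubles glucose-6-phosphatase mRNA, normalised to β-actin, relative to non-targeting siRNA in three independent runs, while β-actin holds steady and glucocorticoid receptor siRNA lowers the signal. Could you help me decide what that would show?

My first thought is that transfection itself could alter the hormone response. But the non-targeting cells receive the same lipid, siRNA dose, recovery and starvation, so any general disturbance is on both sides of the comparison. It would have to differ substantially between pools to produce a repeatable doubling. Steady β-actin argues against gross toxicity or a normalisation artefact, and the fall with glucocorticoid receptor siRNA tells me that delivery works and the dexamethasone response survives. I would set that worry aside.

I also wonder whether a sequence in the pool silences another gene. Pooling at 20 nM reduces that risk, but a twofold off-target effect remains possible and would repeat across runs. That limits how firmly I can name the kinase, without undermining the measured increase.

I would read this as a real screening hit: the pool raises glucose-6-phosphatase mRNA, making the kinase a good candidate for restraining its expression under these hormones. I would confirm knockdown and reproduce the effect with two independent siRNAs or a rescue. Comparing cells with and without insulin would then help show whether the kinase supports insulin's repression or limits basal or dexamethasone/cAMP-driven expression.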